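A leaf with hardly any two-coloured cells seems to say that only one or two viral genomes, tagged red or green, get established in each cell. It may instead say that one colour contributes less. An analysis that insists on a fifty-fifty split can explain the missing doubles only by lowering the number of genomes.

Brain scans can err upwards. A common way of mapping blood flow declares that cerebrospinal fluid gives no signal. It does give some, and the software awards most of that to the grey matter next door. In both fields, something decided in advance distorts the thing left to be discovered.

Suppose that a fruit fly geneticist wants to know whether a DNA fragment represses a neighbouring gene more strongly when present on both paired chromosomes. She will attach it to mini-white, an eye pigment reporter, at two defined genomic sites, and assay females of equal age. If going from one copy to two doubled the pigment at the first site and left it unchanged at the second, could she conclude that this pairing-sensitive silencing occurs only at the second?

Her reading also decides something in advance, that two unhindered copies make double the pigment everywhere. Like the even split or the silent fluid, that premise would leave its error in the result, here disguised as a difference in the fragment's behaviour.

As it turns out, mini-white alone can give much more than double, depending on its address, and the reason remains unsettled. If the unhindered rise were eightfold at her first site and twofold at her second, the silencing would be fourfold and twofold respectively. She would have dismissed the stronger case.

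She needs the reporter without the fragment at each site, with one-copy and two-copy flies matched to the test flies for age and sex. For each line she should divide one-copy pigment by two-copy pigment, then divide the test ratio by the same-site control ratio. Silencing is indicated wherever that score clearly exceeds 1.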